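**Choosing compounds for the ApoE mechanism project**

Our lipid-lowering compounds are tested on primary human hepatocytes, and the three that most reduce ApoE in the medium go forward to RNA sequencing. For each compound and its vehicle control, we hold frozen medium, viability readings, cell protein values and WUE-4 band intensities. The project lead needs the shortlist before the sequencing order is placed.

1. Rank compounds only after neuraminidase digestion. WUE-4 misses part of the signal from sialylated ApoE, so a compound that raises sialylation can top the list without lowering ApoE. Inhibitors of microsomal triglyceride transfer protein can raise it in these cells.
2. Prepare matched tubes of every medium, including vehicles and apparent non-hits, since the bias may differ by compound. Add broad-specificity neuraminidase to one and buffer to its partner. Allow an hour at 37°C before adding SDS, which can stop the enzyme.
3. Blot partners together at linear loadings, with an enzyme-only control. Require loss of the upper bands and no further increase with extra enzyme, because partial digestion leaves bias behind.
4. Total each lane's ApoE signal, normalize to cell protein, and rank nontoxic compounds by digested compound / digested vehicle. Drop hits whose decrease appears only in the mock lanes, as they changed detectability.
5. Verify the finalists by mass spectrometry of unglycosylated ApoE peptides before ordering. The correction rests on limited evidence, and a false hit wastes the sequencing.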